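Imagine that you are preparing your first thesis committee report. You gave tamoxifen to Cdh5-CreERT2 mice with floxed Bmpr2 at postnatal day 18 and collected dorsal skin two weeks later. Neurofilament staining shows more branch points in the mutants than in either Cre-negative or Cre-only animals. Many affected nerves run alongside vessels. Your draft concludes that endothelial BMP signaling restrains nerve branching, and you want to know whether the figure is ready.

Your controls show that the deletion matters, but they cannot tell you where. Skin nerve bundles are enclosed by perineurial cells, which also express Cdh5 and recombine with this driver. You may have removed the receptor from the nerve's own covering.

So you have four jobs. First, map a sensitive reporter using your exact induction. In thick sections stained for CD31 and neurofilament, inspect each optical plane, because projections merge neighbors. Perineurium appears as a CD31-negative tube around axons and S100β-positive Schwann cells. Neither shape nor VE-cadherin proves that something is a vessel. Search the thick bundles, where sheaths are nearly universal.

Second, collect all reporter-positive cells, without a CD31 gate. Expect a sizable minority to be perineurial, along with some Schwann and mural cells. Recognize perineurium by Krt19, Slc2a1, Itgb4 and Perp in the absence of Pecam1. Pseudotime may paint these cells as endothelial progenitors, but they do not appear to supply vessels in normal skin. Measure Bmpr2 in controls and mutants. If the non-endothelial populations lack it to begin with, or retain it, your draft is on firmer ground.

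Third, and this matters most, separate the candidates genetically. Delete Bmpr2 with Krt19-CreERT, which hits scattered perineurial cells and leaves skin vessels alone. Score branch points per reporter-positive nerve structure in mutants and reporter-bearing controls, since unlabeled nerves would dilute any effect. Innervation shifts with the hair cycle, so match stages. This line also targets follicles, so confirm that they look and cycle normally. Recovering the phenotype supports perineurium, whereas missing it may just mean too little deletion. To claim endothelium, you need a driver that demonstrably leaves the sheath untouched.

Fourth, tell your committee that Bmpr2 is required in Cdh5-expressing cells, including two candidates you have not yet distinguished. Perineurial control of branching rests on limited evidence for one receptor, Alk1, so your own cross must establish whether it applies here.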